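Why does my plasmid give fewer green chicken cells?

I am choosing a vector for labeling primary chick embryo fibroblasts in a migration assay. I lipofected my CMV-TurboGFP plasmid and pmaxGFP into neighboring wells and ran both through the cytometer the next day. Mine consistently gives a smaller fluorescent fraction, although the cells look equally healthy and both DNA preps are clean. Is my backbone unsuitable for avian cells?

Best answer: Benchmarking directly against pmaxGFP is customary, but it changes the fluorescent protein along with the backbone. Although closely related, TurboGFP tends to give dimmer cells, and more of them vanish into autofluorescence even with equal delivery.

Clone your exact TurboGFP insert, translation start context included, in place of the kit's GFP. Transfect all three plasmids at equimolar doses. If both TurboGFP plasmids score alike and trail pmaxGFP, the insert is responsible. This effect has been examined in few cell types, so let that check settle it for your fibroblasts.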